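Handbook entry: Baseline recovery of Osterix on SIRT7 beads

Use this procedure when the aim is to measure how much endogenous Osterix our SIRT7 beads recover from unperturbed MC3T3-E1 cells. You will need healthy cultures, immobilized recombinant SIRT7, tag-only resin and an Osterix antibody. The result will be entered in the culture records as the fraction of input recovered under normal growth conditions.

1. Confirm the purpose before plating. When the question is whether SIRT7 can bind endogenous Osterix from MC3T3-E1 cells, we give the living cells nicotinamide, because untreated lysate yields so little that a real partner could be dismissed. This entry asks what is recovered from unperturbed cells, so untreated lysate is the correct material.

2. Grow the cultures in their normal medium, without nicotinamide. A day with this broad sirtuin inhibitor raises Osterix acylation and sharply lowers its activity in reporter assays. Treatment would change the very state you intend to measure.

3. Lyse the cells, measure total protein and reserve a known share as input. Recovery can only be calculated against the Osterix that was offered to the beads.

4. Mix 500 µg of lysate with 30 µg of immobilized SIRT7 overnight at 4°C, without added NAD⁺. These are workable binding conditions, and keeping them fixed makes records comparable.

5. Incubate an equal portion of lysate with tag-only resin. This shows how much Osterix sticks without SIRT7.

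6. Wash both resins five times to clear unbound protein, then elute. Blot the eluates beside the input, keeping the exposure unsaturated so that intensities can be compared.

7. Subtract the tag-only signal from the SIRT7 signal and divide by the input signal, correcting for the share of each sample loaded. This gives the fraction recovered.

8. Expect a small value, and describe it as recovery under these conditions. It does not mean that the proteins are unable to bind, and it is no reason to repeat the run with treated cells. Enter the untreated value in the records as the baseline.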